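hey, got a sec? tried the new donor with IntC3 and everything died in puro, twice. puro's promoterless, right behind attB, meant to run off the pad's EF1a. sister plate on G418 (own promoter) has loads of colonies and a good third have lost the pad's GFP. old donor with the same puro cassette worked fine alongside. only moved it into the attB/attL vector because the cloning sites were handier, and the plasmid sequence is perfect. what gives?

My bet is that it's integrating through attL instead of attB. Given both, IntC3 tends to join attL to the pad's attP and insert the whole plasmid, which separates GFP from EF1a but leaves attB and puro stranded far from the promoter. You'd get GFP-negative, G418-resistant colonies with silent puro, even from a perfect plasmid. The old donor working clears your integrase and drug.

Keep that G418 plate, because it has the answer. Redraw the map with the donor opened at attL. Take several GFP-negative colonies, or sort a pool, and PCR with an EF1a forward primer and two separate reverse primers, one in puro and one just beyond attL on that map, usually in the backbone. Use old-donor cells as the positive control for the puro junction, and sequence the bands. EF1a joined through attP to the DNA beside attL confirms it.

The simplest fix is to delete attL, leaving attB as the only way in, or move your cargo into the old donor. If you want it backbone-free, make and purify the minicircle before transfecting, checking on the map that the resulting circle will put puro behind EF1a.

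If you find the intended EF1a to puro junction instead, compare it with the old donor's for an upstream ATG or frameshift from the new linker. Check attB's orientation relative to puro on both maps today, too, since a reversed site would give the same symptoms and survive deleting attL.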